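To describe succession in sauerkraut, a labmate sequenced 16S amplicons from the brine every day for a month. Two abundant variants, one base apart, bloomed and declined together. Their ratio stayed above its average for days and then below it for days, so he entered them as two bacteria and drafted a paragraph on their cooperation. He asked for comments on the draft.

Strains can carry the same two 16S copies in different proportions, so strain succession can move the ratio of variants that share cells. Even a fixed ratio would be inconclusive, as distinct species can produce one. He should classify both sequences and search for them in whole genomes of the matching taxa and relatives. Finding both exactly, at separate loci of one genome, would support a single entry and undercut the cooperation claim. Otherwise, variants this similar stay unresolved, and he should report both counts or sequence isolates from his brine.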